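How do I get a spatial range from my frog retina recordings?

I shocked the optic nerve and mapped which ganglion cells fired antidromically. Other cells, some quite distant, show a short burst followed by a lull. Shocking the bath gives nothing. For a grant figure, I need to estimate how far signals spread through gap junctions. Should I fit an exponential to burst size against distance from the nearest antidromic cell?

Best answer: Hold off, because that length constant may not describe coupling. Nerve stimulation could change excitability even without antidromic spikes, and bath shocks don't test this. Remap the same cells in 100 µM meclofenamic acid, measuring burst and lull separately against baseline. A vanished lull shows that the blocker acted. Fit only what the drug removes, and leave surviving bursts out of your coupling estimate. They might be intrinsic, though support is indirect and comes from salamander. Without drug data, label the figure as nerve-evoked firing and leave the mechanism open.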